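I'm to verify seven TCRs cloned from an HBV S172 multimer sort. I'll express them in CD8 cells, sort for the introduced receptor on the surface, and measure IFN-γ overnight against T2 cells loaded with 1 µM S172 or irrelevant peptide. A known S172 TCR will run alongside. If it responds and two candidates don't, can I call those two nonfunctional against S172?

Poor receptor expression would be the usual objection, but sorting deals with that.

I would be rejecting receptors on a single line, which is risky when the line must generate the epitope itself. S172 TCRs can miss HepG2.2.15 while seeing other targets, perhaps because its envelope supply is too low for their avidity.

My T2 cells, though, receive abundant finished peptide. Neither antigen expression nor processing is involved, and the reference TCR confirms loading. Multimer binding never guaranteed function anyway.

So the ordinary reading holds. I'll run the assay as planned, record the two as having no useful S172 response, and take the specific responders on to peptide titration.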